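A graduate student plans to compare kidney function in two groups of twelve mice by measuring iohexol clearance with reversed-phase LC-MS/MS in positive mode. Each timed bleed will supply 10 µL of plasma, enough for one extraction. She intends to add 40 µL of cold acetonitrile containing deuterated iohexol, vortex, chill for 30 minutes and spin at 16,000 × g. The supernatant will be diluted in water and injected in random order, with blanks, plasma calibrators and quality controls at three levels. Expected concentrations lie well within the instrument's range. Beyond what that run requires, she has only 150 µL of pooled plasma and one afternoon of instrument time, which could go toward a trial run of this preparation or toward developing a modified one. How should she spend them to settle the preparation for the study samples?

Each study sample can be extracted only once, so the preparation has to be shown to work beforehand. At 10 µL per extraction, the pooled plasma allows fifteen attempts at most, and fewer after pipetting losses. That is enough to test one method reasonably well, but too little to develop and compare two. A modification would therefore need a specific fault to fix.

One candidate is poor recovery. Iohexol is very polar, and we might worry that it will come down with the protein in 80% acetonitrile. However, it binds plasma proteins very little, and the mixture still contains water. The deuterated standard is also present during precipitation and should share most losses, leaving the ratio of the two signals nearly unchanged. Since expected concentrations are well within range, a modest loss of signal should not matter.

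Another candidate is ion suppression, because precipitation leaves salts and phospholipids behind. Here too, the labeled standard should elute almost together with iohexol and be suppressed to a similar degree. Plasma calibrators account for effects common to the matrix, while random injection order keeps instrument drift from masquerading as a group difference. Further cleanup would add handling with little expected gain.

The last candidate is the injection solvent. A polar compound delivered in strong acetonitrile can race through a reversed-phase column and give a distorted peak. Her dilution in water addresses exactly this, and the first few injections will show whether it is sufficient.

None of these gives her a reason to change the chemistry, and I am fairly confident it will work as written. What remains unknown is how accurately and repeatably it performs in her hands at this small volume, which is what a trial measures.

She should spend the plasma and the afternoon on the planned preparation. One blank, five calibrators and duplicate quality controls at three levels would use 120 µL and leave a little to spare. If the peaks are well shaped and the controls agree with their nominal values within about 15%, she should process the study samples the same way.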